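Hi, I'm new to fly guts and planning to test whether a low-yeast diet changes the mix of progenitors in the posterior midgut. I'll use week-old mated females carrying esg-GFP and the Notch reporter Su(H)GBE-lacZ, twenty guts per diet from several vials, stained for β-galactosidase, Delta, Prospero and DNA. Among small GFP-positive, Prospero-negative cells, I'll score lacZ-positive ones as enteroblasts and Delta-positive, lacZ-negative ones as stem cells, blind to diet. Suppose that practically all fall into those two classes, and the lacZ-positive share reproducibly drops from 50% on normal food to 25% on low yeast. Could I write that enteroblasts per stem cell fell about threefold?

We can start with the arithmetic, since a share and a ratio move differently. At 50% we have one enteroblast per stem cell, and at 25% we have one for every three. Halving the share therefore cuts the ratio threefold, provided the remaining cells really belong in the stem cell class.

Our strongest rival is that low yeast simply weakens lacZ expression, so that enteroblasts are still present but fall below detection. Had we called every lacZ-negative progenitor a stem cell, that would be serious. But we require Delta too, and enteroblasts generally turn Delta down, so unseen ones should accumulate as cells with neither marker. Explaining the drop that way would put about a quarter of the progenitors in that group, whereas we are supposing it is practically empty. They would have to gain Delta as well as lose Notch reporting, which is itself a shift in progenitor state.

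Could other cells be padding either class? Enteroendocrine precursors can carry Delta, but excluding Prospero removes most of them. β-galactosidase can linger as enteroblasts become enterocytes, but counting only small GFP-positive cells keeps out the large differentiating ones. Blind scoring and a reproducible result across twenty guts from several vials also make observer bias or one odd vial unconvincing.

Finally, low yeast may shrink the gut and change total cell numbers, but a ratio within the progenitor pool does not depend on gut area. It could fall through fewer enteroblasts, more stem cells or both, and your sentence rightly makes no claim about which.

Yes, with that result we could confidently write that enteroblasts per stem cell fell about threefold on low yeast, from roughly 1:1 to 1:3, with the two cell types defined by the markers you describe.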